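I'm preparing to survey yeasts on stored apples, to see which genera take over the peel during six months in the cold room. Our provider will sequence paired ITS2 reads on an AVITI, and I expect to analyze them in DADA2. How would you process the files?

Your counts will come only from pairs that survive filtering and merging, and survival can depend on the fungus. In MiSeq data from ant gardens, Meyerozyma and Trichoderma reads deteriorate abruptly, so either genus can vanish despite being dominant. Cutting off the tails restores them.

Although that's unconfirmed for apples or the AVITI, begin with paired-end Trimmomatic, SLIDINGWINDOW:5:20, on every raw library. Then remove primers, filter, denoise and merge. Check a few low-retention samples and a normal one against untrimmed results, looking for gained genera and lost long variants. Make trimming your default.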